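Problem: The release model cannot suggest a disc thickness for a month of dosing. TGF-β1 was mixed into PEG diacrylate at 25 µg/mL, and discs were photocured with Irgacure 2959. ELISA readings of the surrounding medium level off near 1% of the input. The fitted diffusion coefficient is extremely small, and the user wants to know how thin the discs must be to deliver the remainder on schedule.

Such curves arise when curing leaves little detectable, mobile cytokine, probably because radicals damage or tether it. Discard the fit, since thinning cannot restore that protein. Check by illuminating cytokine with and without initiator, then assaying both.

Remake the discs without protein, including 5% 3-sulfopropyl acrylate to retain positively charged cytokines. Wash for five days, sterilise, rinse, and soak for 24 hours in 2 µg/mL cytokine. Refit using release divided by uptake, meaning mass offered minus mass left unabsorbed. Weeks of delivery are established only for IL-4 in vitro, so verify TGF-β1 before choosing a thickness.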